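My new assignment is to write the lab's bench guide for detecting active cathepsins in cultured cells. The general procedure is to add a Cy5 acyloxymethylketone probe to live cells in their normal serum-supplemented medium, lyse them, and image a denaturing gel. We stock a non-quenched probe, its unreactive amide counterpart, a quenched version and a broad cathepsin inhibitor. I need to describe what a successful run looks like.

The usual first draft would say that the inactive lane must be blank, since SDS removes whatever has not reacted. That would have people repeating sound experiments. Non-quenched probes of this family can label serum albumin with no warhead involved, and the label lasts through electrophoresis.

I will tell readers to anticipate bright fluorescence at about 66 kDa from both the active probe and the amide, but only a trace from the quenched version. That version can miss cathepsin B, so it is not a complete substitute.

My starting recipe will be an hour in 50 µM JPM-OEt or 0.1% DMSO, then four hours in 1 µM probe, with a vehicle-only lane and a full scan. To count as cathepsin, a band must fade with inhibitor and be absent with the amide. I will require band-by-band measurement, usually at 24–35 kDa, because including albumin overstates activity and understates inhibition.

I should also admit that support is narrow and qualitative. Anyone changing the dye, scaffold or serum conditions must reestablish the amide pattern.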